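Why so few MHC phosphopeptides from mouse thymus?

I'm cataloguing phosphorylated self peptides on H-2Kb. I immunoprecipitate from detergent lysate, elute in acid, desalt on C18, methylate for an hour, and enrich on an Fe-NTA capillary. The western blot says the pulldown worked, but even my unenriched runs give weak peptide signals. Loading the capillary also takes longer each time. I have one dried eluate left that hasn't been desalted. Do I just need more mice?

Change the cleanup first. C18 can discard your most polar peptides while concentrating detergents and polymers that suppress the rest, and extra tissue fixes neither problem. Use hydrophilic interaction chromatography (HILIC).

Slow loading suggests DNA, so first give your dried eluate 5 U Benzonase in 100 µL of 20 mM Tris, pH 8, with 2 mM MgCl₂ for an hour at 37 °C. Next time, digest during lysis, since late treatment can leave histones.

Add phosphopeptide standards, dry, and dissolve in 10 µL of 200 mM ammonium formate followed by 90 µL acetonitrile. Apply this to a rinsed tip holding 10 µL polyhydroxyethyl aspartamide, equilibrated in 90% acetonitrile/20 mM ammonium formate, pH 3. Wash with 100 µL of that solvent and elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid.

Also cut methylation to two 15-minute rounds, which nearly complete the reaction with fewer side products.

HILIC's advantage isn't firmly established for phosphopeptides, and trifluoroacetic acid may help C18, so compare them on halves of a future preparation.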